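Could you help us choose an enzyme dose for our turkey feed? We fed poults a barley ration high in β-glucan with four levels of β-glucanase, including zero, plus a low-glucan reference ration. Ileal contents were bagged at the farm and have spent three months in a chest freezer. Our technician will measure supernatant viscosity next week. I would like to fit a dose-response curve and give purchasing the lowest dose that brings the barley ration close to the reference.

Those three months in the freezer are what concern me. After frozen storage, β-glucan may contribute almost no viscosity, probably because it has aggregated. Even birds given no enzyme could match the reference, and your curve would tell purchasing to buy none. I would build the curve from heated samples as follows.

First, thaw and mix each bag, holding back some whole contents. Centrifuge for 10 minutes at 12,000 × g and draw two portions of supernatant.

Second, put one portion in a sealed tube at 80°C for 10 minutes, then mix and cool it. The other stays unheated. Do this for all five rations. Heat can about double the background viscosity, so an unheated reference would set a target that even a fully effective dose might miss.

Third, measure both portions at 20°C and 129 s⁻¹. Choose your cone expecting that some could thicken more than a hundred times.

Fourth, report both series and fit the heated values using a gamma model with a log link. At each dose, calculate heated barley viscosity minus heated reference viscosity. Your candidate is the lowest dose that brings this gap within a margin agreed beforehand.

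Before running everything, try heating some reserved contents ahead of the spin. Centrifuging first could remove aggregates, though heating first could release glucan that was never in solution. Settle on one sequence. Also check that lichenase thins a heated, cooled zero-dose sample toward the reference, which would implicate β-glucan.

Finally, confirm the candidate dose on fresh, unheated digesta before ordering. Support for heating is narrow and does not come from turkeys, and the feed enzyme may keep working while samples warm. Heated values indicate the liquid's recoverable thickening capacity, which may differ from what the poults experienced. Freeze some of that fresh material too, and divide its stored readings by the fresh ones to gauge recovery.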